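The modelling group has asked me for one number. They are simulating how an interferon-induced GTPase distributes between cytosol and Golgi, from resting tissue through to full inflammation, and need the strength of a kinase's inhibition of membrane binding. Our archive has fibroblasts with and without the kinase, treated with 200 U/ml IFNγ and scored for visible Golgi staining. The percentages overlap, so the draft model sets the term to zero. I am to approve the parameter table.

The usual move would be to divide one percentage by the other and enter the resulting lack of inhibition. But the model needs amounts bound, and a Golgi that has lost half its GTPase can remain plainly visible. It also spans weak stimulation, whereas our only dose may flood the kinase with substrate. A zero could be most wrong in the mild conditions they want to predict.

So I owe them a curve, which takes new measurements. I'll begin by exposing control cells to 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml for a day and measuring total and Golgi-bound GTPase. From that I'll pick several doses on the ascent, making sure to include the first with a solid signal, and retain 200 to connect with the archive.

At each, I'll set up active kinase, dead kinase and vector, and confirm that GTPase expression is alike. GM130 staining will define the regions, so that target brightness cannot influence my selection. My starting sample is 20–40 Golgi regions per condition per run, imaged at one exposure within the detector's range, with background removed. I'll keep the full distributions along with the positive calls.

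For each run and dose, inhibition is 1 − (mean active intensity / mean control intensity). Variation between runs will supply the confidence intervals.

I also want a direct phosphorylation readout, with the antibody checked on cells lacking the GTPase, since the protein may be modified even where binding appears normal. A known partial inhibitor, if I can get one, would test the assay's sensitivity.

If inhibition requires catalysis and tails off with stronger induction, the model must reproduce that dependence. I won't present substrate excess as the established mechanism, because it is unproven. If intensities agree throughout the responsive range, zero is defensible. Until then, I'm marking the parameter as undetermined.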